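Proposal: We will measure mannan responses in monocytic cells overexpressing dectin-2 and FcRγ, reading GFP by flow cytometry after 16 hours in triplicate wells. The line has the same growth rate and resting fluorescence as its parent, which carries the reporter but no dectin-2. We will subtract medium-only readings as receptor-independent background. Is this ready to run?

Review: I checked whether the blank might contain its own stimulus, since that inflates a control and hides part of the effect being measured. Tobacco lysate, for example, can put an unnatural amino acid into protein without the enzyme normally added for the purpose, probably by using its own enzymes. Likewise, extra FcRγ can raise a dectin-2 reporter's baseline, probably by revealing recognition of the culture's glycans, and can blur dose discrimination.

That explanation, however, requires resting fluorescence that depends on the receptor. Your parent has no dectin-2 and is just as bright, so there is no excess for prolonged mannose competition to explain. Subtract the medium-only readings and run the 16-hour assay as proposed.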